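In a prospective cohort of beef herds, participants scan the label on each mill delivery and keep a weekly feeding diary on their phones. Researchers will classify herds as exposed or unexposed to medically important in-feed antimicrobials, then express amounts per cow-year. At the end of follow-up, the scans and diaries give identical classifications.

Follow a drug from supplier to dataset. Mill feed prompts a scan and usually a diary entry. A veterinarian's premix prompts no scan, and enters the diary only if the farmer thinks to record it.

Suppose mill purchases are fully captured. Let v be the share of purchasing herds supplied solely by veterinarians, and q the chance that such a herd records nothing. The share wrongly labeled unexposed is v × q, while the share showing a disagreement is v × (1 − q). As q approaches one, agreement becomes perfect just as the undercount peaks. If v were one half, half the purchasers would vanish.

Because v is poorly known and is zero where only mills supply drugs, it must be checked locally. Retrieve prescriptions and sales from each herd's veterinary practices, including for apparently unexposed herds. Pair prescriptions with deliveries or veterinary sales, and set unfilled ones aside. Flag any herd with a purchase or diary report, remembering that buying does not prove feeding.

For amounts, take feed kilograms × mg/kg ÷ 1000 to get grams, prorate to follow-up and divide by cow-years. Without veterinary data, label the exposed count a minimum.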